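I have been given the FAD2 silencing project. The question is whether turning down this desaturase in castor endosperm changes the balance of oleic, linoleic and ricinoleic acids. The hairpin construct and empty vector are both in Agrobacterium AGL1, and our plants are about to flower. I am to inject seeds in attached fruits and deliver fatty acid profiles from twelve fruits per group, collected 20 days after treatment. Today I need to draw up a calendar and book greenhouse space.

The natural schedule would be to inject as soon as endosperm appears, so that silencing precedes oil production, but that would leave me almost nothing to harvest. Seeds injected 20–30 days after pollination nearly all abort over the next 20 days, possibly because their cells are still dividing. By day 50 they are tougher, but synthesis is winding down. I will aim for day 40, when oil is being made fastest.

Even then, I must budget for losing 50–60%. The number to inject is the number needed divided by the product of the survival and expression fractions. With 40% survival and a provisional guess that three quarters of survivors express the hairpin, I need 12 ÷ (0.4 × 0.75) = 40 fruits per group.

1. I will tag flowers at pollination. Since temperature and cultivar shift development, I will open spares near day 40, looking for well-defined, oily endosperm that has not begun drying.
2. I will grow AGL1 to an optical density of 0.2, pellet it, and resuspend it in the same volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone.
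3. I will push a 0.33 mm needle through the fruit wall into the endosperm, make a second hole in the seed to relieve pressure, and deliver about 300 µL. Controls get injected at the same age.
4. I will log abortions until harvest, 20 days later. A good first week will not tell me the final count.
5. I will confirm expression and knockdown, then compare fatty acids, remembering that oil already present dilutes the effect. I will also compare losses, since unequal survival could bias the profiles.

The timing rests on limited evidence, and the injection settings are workable rather than optimized. If my dissections are ambiguous, I will pilot days 35, 40 and 45 through to harvest and take the earliest that leaves enough expressing seeds.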